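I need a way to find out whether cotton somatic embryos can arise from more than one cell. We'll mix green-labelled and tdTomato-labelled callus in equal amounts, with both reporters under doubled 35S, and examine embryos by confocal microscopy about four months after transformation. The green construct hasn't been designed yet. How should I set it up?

Tracing ancestry requires a label that descendants still display after becoming something else. Brightness in the starting cells doesn't guarantee that, and a lineage whose label fades seems to have contributed nothing.

If my green weakens, mixed embryos could pass as purely red, and I'd overstate the case for a single-cell origin.

In cotton, the choice of green matters for reasons nobody has established. G3GFP starts strong in callus and ends pale in embryos, yet sfGFP and Clover hold up with the same vector and promoter, as does tdTomato. Doubled 35S can therefore stay.

I'll use sfGFP, and regenerate several independent lines of each colour unmixed, imaging callus and embryos at fixed settings against empty-vector tissue. Pure green embryos should glow throughout. Only after seeing that will I take missing green to mean a missing lineage.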